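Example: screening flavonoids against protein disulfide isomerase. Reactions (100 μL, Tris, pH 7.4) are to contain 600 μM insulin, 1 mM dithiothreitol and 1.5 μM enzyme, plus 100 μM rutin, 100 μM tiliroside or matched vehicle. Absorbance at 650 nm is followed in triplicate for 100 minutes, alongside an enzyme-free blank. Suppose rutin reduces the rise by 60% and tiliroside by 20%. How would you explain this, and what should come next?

Let's follow the signal from its source. Electrons start on dithiothreitol, pass through the enzyme's active-site cysteines and reduce insulin's disulfides. The released B chains aggregate, and those particles scatter the 650 nm light.

Could the electrons go elsewhere? Oxidised flavonoids can consume thiols, but we have 2 mM thiol against 100 μM compound. Without extensive redox cycling, we would lose only a small fraction, and both compounds have the 3-hydroxyl glycosylated, which makes them less prone to oxidation than quercetin. Some electrons also reach insulin without the enzyme, but our blank measures that slower route.

Next, could freed B chains be left in solution? A flavonoid could slow aggregation, but there is only one molecule for every six insulins. Simple sequestration would struggle to remove 60% of the signal. An effect on nucleation remains possible, although nothing here points to it, and rutin is an established inhibitor of this enzyme.

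Finally, we reach the detector. These compounds absorb in the ultraviolet and violet, with essentially nothing at 650 nm, and a constant absorbance would drop out of the rise anyway. Tiliroside is the less soluble, so precipitation could lower its free concentration or add scatter. At 100 μM, that scatter should be small beside the precipitate from about 3.5 mg/mL insulin, and cloudiness in the earliest readings would flag it.

So we read this as inhibition of the enzyme's reductase activity, with rutin more effective at this concentration and tiliroside weak at best. Their different sugars and ring substituents could explain the gap, but two compounds cannot tell us which feature matters. Because turbidity has a lag and is nonlinear, the percentages are not fractions of enzyme blocked. Next we run dose responses, comparing lag times and maximum slopes, include compound-containing enzyme-free wells, and confirm the ranking with an aggregation-independent substrate such as di-eosin glutathione disulfide.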